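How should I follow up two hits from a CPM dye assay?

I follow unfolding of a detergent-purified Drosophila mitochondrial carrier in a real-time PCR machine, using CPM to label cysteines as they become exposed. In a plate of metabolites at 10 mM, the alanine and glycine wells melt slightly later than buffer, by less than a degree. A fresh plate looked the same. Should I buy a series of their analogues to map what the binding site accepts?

A shift of under a degree from alanine or glycine is within the range these compounds can produce without being substrates. Expect that 10 mM may add around 0.5–1°C to a mitochondrial carrier in detergent. Since the protein itself becomes more stable, a dye can report this just as intrinsic fluorescence does.

Your second plate cannot settle the matter, because nonspecific effects repeat too. The quiet wells may simply mean that the real substrate was absent. Analogues could share the same effect and give you a persuasive but misleading series. The informative thing to change is the protein.

1. Obtain several carriers whose substrates are unrelated to your hits. The ADP/ATP, dicarboxylate and oxoglutarate carriers are reasonable choices, provided each gives a clear CPM transition.
2. Put them and your target into the same buffer, detergent and lipid as far as possible, and keep the dye concentration and heating rate constant.
3. Melt each protein without additive and with each hit at 10 and 50 mM. Use independent preparations to estimate uncertainty.
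4. Work out ΔTm = Tm(with compound) − Tm(without compound) separately for every protein.
5. Compare the proteins at each concentration, without a fixed cutoff. Favor compounds that move your target while the others stay within error. Similar movement in unrelated carriers is probably nonspecific, even if it increases at 50 mM.
6. Test surviving candidates for transport in liposomes, since selective stabilization supports only binding. If reconstitution fails, look for genetic or metabolomic support.

The evidence for this effect covers few carriers and its mechanism is unknown, so your comparison proteins are the best guide to its size in your assay. Some carriers really do transport these amino acids, and a shift well above the controls deserves pursuit. Until you have that, report no convincing candidate and spend the analogue budget on a more varied library.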